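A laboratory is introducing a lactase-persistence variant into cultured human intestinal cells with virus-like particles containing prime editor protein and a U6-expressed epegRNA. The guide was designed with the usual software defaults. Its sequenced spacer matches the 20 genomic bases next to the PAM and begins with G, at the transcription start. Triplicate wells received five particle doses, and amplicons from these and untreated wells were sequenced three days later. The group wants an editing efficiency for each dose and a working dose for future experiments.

Start with what reaches the cell. Each particle contributes a little editor and guide, and neither is replenished. Editing therefore depends on how much active complex is loaded. When a protospacer lacks an initial G and one is prepended for U6, the resulting 21-nucleotide spacer can reduce editing severalfold at some targets, probably in part through poorer loading. Here the genomic sequence supplies the starting G, and the verified spacer is 20 nucleotides long. There is no overhang to remove, so the default guide stands and the ordinary analysis applies.

Next consider how reads arise. After the editor has decayed, each target allele is unchanged, correctly edited, or altered in some other way, such as by an indel. Let p be the fraction that is correctly edited and free of indels. If these classes amplify and align about equally well, each aligned read has probability p of showing the desired product. Among N aligned reads, the expected number of such reads is Np. For an observed count C, the estimate is therefore p = C/N.

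Reads with indels stay in N because they represent real alleles. Dropping them would inflate the efficiency.

The calculation follows directly.

1. Apply the same quality filters to every well, align the reads and count N.
2. Count C, the reads with the intended change and no indel, and calculate C/N.
3. Process untreated wells identically to establish the background from amplification and sequencing errors.
4. Report the mean and standard deviation of the three wells at each dose. Wells are the replicates, because reads from one well share a single treatment.
5. Plot efficiency against particle dose, with indel frequency alongside.

Choose the lowest dose that reliably gives the editing needed while leaving the cells healthy. If the curve flattens, further particles buy little. The group can proceed at that dose with its existing guide.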